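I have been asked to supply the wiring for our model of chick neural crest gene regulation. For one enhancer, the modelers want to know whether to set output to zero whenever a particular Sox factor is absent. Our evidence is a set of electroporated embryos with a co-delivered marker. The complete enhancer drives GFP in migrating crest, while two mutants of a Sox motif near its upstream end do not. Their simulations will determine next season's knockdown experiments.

Ordinarily I would translate two silent mutants into a required input, but that confuses a damaged site with an absent contribution. Both mutations might leave a local complex that blocks an enhancer otherwise able to work. Every simulation would then inherit a false requirement.

The rule depends chiefly on what happens when the site and its surroundings are gone. I will cut from the upstream end past the motif to two nested endpoints, as the longer cut may sacrifice additional inputs. Excising just the motif might reproduce the damage. I will also check that our two mutants replace the entire motif differently and preserve spacing, and rebuild them if necessary.

All of these go beside the full enhancer in our own embryos, since truncation results may not transfer between systems. I will score GFP-positive embryos among all marker-positive ones, with location and intensity for each tissue.

If both kinds of change reduce GFP, I will enter a provisional activating link, noting that the cuts remove neighbors. If only truncation does, the model probably needs another input. If neither does on retesting, I will search for redundant sites and mutate the motif in an active fragment free of them.

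If truncation spares expression that substitution abolishes, I cannot justify an unconditional zero. I will reverse a 50–80 bp segment around the motif in both normal and mutant enhancers, then vary the breakpoints to check the junctions. Recovery in the mutant, with the normal inversion active, favors context-dependent disruption. That mechanism is still a proposal of unknown generality.

I will not erase the link yet, least of all if reversal fails. First I will mutate nearby sites, each alone and combined with the Sox mutation. Higher or recovered GFP would suggest that the model needs a repressor opposing a real activator.

I will label the resulting rule as reporter-based, because extending it to the native gene requires editing the enhancer in the genome.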